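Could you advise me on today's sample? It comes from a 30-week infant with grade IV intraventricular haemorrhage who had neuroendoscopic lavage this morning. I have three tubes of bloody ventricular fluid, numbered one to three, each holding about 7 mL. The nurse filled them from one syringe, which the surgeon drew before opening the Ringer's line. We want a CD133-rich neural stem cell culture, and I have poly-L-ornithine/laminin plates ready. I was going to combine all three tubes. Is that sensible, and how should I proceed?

Combine all three tubes as you intended. Pooling is a concern when some of the material is irrigation outflow, which produces cultures much poorer in CD133-positive cells than undiluted cerebrospinal fluid does. Your tubes are portions of a single syringe taken before any Ringer's solution entered, so they hold the same material. Using only tube one would waste good cells.

Centrifuge the pool now at 370 × g for 10 minutes. Take up the pellet in DMEM/F12 supplemented with N2, B27, nonessential amino acids and antibiotics, plus heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. Your coated plates are suitable, and the erythrocytes can stay. There is no settled starting density, so try two if the pellet allows.

Refresh the medium in one to two days, looking for small aggregates among the red cells. Reseed at 12,000 cells/cm² whenever you split. At the third passage, check that CD45 is absent and that somewhere around 60% of cells carry CD133, allowing for large differences between donors.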